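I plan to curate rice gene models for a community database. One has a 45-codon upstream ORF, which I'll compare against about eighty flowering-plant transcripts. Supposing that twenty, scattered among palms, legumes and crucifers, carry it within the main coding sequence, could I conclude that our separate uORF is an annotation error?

Best answer: You would be letting a minority of exceptions veto a candidate. Wherever true cases can generate exceptions, demanding unanimity discards correct answers. Maize geneticists can lose a fertility-restoring gene by requiring its mutation in every fertile descendant, because some descendants carry new restorers.

Your exceptions could be fused splice variants, so rewriting the model might erase a real regulator. The established S-adenosylmethionine decarboxylase uORF is fused in up to about a quarter of homologues, across diverse plants.

Your fraction would be 0.25, just under the 0.3 cutoff that retains known plant regulators. Protein fragments may score similarly. Check the cutoff against known regulators in your database release, keep the uORF annotated as unresolved, and recommend comparing native and frameshifted leaders in a reporter.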